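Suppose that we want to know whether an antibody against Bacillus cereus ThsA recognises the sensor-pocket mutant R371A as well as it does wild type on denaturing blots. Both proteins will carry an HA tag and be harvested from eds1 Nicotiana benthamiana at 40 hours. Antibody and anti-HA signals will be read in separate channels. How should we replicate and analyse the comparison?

A variant designed to lack one function is being compared with its parent, and such variants often differ in other ways because functions share structure. R371A is an example. It depletes leaf NAD+ without a signal producer and kills by about day five, probably because the sensor normally also inhibits the enzyme.

That activity may well be present here, but to mislead, it must affect the quantity being compared. Harvest comes days before visible death, and antibody binding to denatured protein does not depend on earlier catalysis. Any difference in yield appears in both channels and cancels.

Proceed with an ordinary paired design, using perhaps four plants with both constructs on each. Run dilutions to stay within the linear range, divide the antibody signal by the HA signal for each full-length band, and report the mutant-to-wild-type ratio with its confidence interval.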